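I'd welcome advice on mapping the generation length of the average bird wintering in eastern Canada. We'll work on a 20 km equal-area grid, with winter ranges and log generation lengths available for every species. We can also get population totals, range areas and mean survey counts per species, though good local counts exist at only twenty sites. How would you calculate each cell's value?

Gaps in life-history data are what people normally fear, but your coverage is complete.

The delicate part is wanting an average over individuals when your abundance figures mostly describe whole species. Importing such figures trades one error for another, and the trade is poor if abundance has little connection with the thing averaged.

That appears to be your position, since within North American winter sites, long-lived species are scarcely commoner or rarer than short-lived ones. Either population over area or mean survey counts would probably pull cells towards species that aren't locally dominant, suggesting fast or slow communities in the wrong places.

I would simply average log generation length across the species present. Equal weighting usually agrees with individual-based ground values as well as those crude weights do, or better. At your twenty sites, check that log abundance is only weakly correlated with the trait. Reserve widely separated ones, and regress mapped values on means weighted by effort-corrected counts. Accept an abundance scheme only if R² and slope show it doing better on the same species.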